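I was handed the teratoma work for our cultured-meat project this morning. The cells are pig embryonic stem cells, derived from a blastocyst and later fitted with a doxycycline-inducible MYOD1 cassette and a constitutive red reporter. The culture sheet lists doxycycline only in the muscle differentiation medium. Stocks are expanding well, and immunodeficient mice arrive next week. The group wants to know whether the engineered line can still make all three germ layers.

Pig cells and doxycycline together make me stop to check what the drug controls. If it drove reprogramming factors that the cells needed to keep dividing, even a well-established graft might regress without it. I would then keep the mice on it until the tumor neared 10 mm and allow only about a week off before collection.

Here it switches on a muscle program. These cells came from an embryo, and their maintenance medium contains no doxycycline, so their growth does not rely on it. The standard assay is the right one. Dosing the mice could actually push the graft toward muscle and muddy the answer.

I'll inject undifferentiated cells under the skin, leave the cages on normal water and follow growth with calipers until our usual approved endpoint. Then I'll request H&E sections and stains for βIII-tubulin, smooth muscle actin and SOX17. Mouse nerves and vessels can grow into a graft, so I'll accept a lineage only where its marker appears in cells carrying the red reporter.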